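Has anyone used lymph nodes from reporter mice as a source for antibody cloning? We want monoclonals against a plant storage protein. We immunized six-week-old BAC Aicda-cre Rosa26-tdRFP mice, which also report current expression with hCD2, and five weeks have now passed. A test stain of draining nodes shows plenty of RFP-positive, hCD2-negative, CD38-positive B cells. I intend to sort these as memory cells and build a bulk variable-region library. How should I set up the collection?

A library made from that gate could be filled with naive receptors that you would mistake for a diverse memory response. With this driver and a sensitive reporter, some B cells recombine while developing, without detectable hCD2. They stay red and circulate through lymph nodes. The scarcity of transitional cells in nodes gives no protection, because the contaminants are their mature descendants. Immunization adds memory without erasing them.

1. Take the spleen as well, and measure the red fraction of its transitional T2 cells. Divide this by the red fraction of mature non-germinal-center B cells in the same animal's nodes. This roughly gives the developmental share, assuming stable labeling and similar survival and homing. Near one, RFP is doing little to select memory. A Cre-negative mouse cannot supply this estimate.
2. From the nodes, gate live single CD19⁺B220⁺ cells lacking CD138 and CD3, since some T cells are also red. Narrow to CD93⁻CD43⁻, then CD38⁺GL7⁻, then RFP⁺hCD2⁻ cells. This is only your starting population.
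3. Require independent evidence of memory, which will matter most for your library. Collect IgM⁻IgD⁻ cells, ideally confirmed as IgG⁺. You are more than four weeks past immunization, so add your protein as a fluorescent probe too.
4. If you want IgM clones, exclude cells with a marginal zone phenotype and collect probe-binding IgM⁺ cells with CD73, CD80 or PD-L2 separately. You will lose memory cells lacking those markers.
5. Combine nodes from several mice if necessary, keeping the gates tight.
6. Compare JH4 intron sequences with those from unlabeled naive and germinal center cells. Look at the proportion mutated, because a few sequences can inflate the mean. Treat this as evidence of enrichment only.

Not every group sees the same background, and the reasoning rests mainly on spleen, so let step 1 tell you how far it applies to your nodes.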